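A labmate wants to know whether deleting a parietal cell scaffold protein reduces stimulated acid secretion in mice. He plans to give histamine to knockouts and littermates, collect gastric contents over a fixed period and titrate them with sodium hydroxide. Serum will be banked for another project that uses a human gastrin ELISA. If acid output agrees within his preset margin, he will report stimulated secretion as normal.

The plan is sound. Trouble arises when normal secretion is inferred from unchanged serum gastrin, because a human ELISA used previously in mice has reportedly overlooked known high levels. That inference would call for high-gastrin mice and their controls in the same assay, all fasted and with their blood kept cold.

Here, however, he titrates the acid itself. No gastrin reading enters his conclusion, so a missed hormone rise cannot change it. He should proceed with the littermate comparison and report normal stimulated secretion if output meets his margin.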